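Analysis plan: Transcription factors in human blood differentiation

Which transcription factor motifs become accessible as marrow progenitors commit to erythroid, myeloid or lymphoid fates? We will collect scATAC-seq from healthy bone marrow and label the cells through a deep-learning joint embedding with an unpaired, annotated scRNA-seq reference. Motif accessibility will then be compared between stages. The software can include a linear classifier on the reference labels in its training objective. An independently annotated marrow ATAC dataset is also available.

A quick run with the classifier enabled could pass off confident labels as correct ones, and so credit a motif to the wrong stage. For most deep-learning methods, this loss yields no clear improvement on shared types. It costs GLUE accuracy, and roughly half of methods become surer of their mistakes on populations absent from the reference.

We will therefore use unsupervised GLUE, followed by a 30-nearest-neighbor classifier fitted to the embedded RNA cells. Progenitor types missing from the reference will still be handled poorly. As a possible aid, we will first run scGCN and manually review cells with scattered, weak predictions.

The annotated ATAC dataset will decide whether supervision earns a place. We will compare zero with three nonzero loss weights, using five seeds each and the same readout, and calculate balanced accuracy on held-out donors. A weight that wins by more than the seed spread will be adopted once checked for overconfidence on ATAC-only types. If none qualifies, motif analysis will use the unsupervised assignments.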